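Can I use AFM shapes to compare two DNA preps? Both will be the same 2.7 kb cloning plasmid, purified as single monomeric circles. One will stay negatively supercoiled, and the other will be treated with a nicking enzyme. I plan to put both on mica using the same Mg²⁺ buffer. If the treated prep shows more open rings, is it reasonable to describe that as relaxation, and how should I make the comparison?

Yes, that is the right reading. It can fail with small right-handed catenanes, specifically four-node Xer products, where Mg²⁺ deposition can leave the supercoiled form looking more open than the nicked one. Your molecules are single, unlinked circles. Under matched deposition conditions, small plasmids like these look more open on average when nicked.

Here is how I would make the comparison.

1. Take both samples from one stock. Incubate the untreated half in the same buffer without enzyme, and clean up both in the same way. Run a little on a gel to check that the digest finished.

2. Put about 5 ng of each on freshly cleaved mica in about 20 µl of 10 mM Tris, 25 mM MgCl₂, and leave it for 5 minutes.

3. Rinse with 20 mM HEPES pH 7.4, 3 mM NiCl₂, and image in that buffer at 0.5–1 nm per pixel.

4. Hide the sample names and score around 100 molecules per prep across three depositions. Record how open each is and how many crossing regions it has. Keep compact molecules in the tally even when you cannot follow the whole contour.

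5. Compare the two distributions, since individual molecules from the two preps can look alike.

Don't convert the crossing count into the number of supercoils in solution. A closed plasmid can exchange writhe for twist and lack most of its expected crossings after Mg²⁺ deposition. If you want more visible coiling, deposit both preps for 30 minutes in the nickel buffer instead, although even then you may see under half the expected crossings.

For your question, the magnesium protocol is fine. If the treated population is more open, report it as relaxed by nicking.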